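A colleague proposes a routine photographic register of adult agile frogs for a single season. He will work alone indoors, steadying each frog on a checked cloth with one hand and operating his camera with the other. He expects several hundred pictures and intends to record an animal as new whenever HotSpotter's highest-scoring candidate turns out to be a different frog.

This plan will register some familiar frogs as newcomers. Even careful, shaded pictures of dry animals leave the true match short of the top in around 5–20% of searches. The cloth should go, since a patterned backdrop is possibly responsible for much of that shortfall, though it is unlikely to explain all of it.

The most dependable arrangement needs a helper, who briefly holds the frog by its ankles under shallow, clean water and gently pulls the hind legs into a set position. The right image then wins almost every search. A fixed posture makes the leg markings comparable, and the chances are that water helps by ridding the skin of shadows that the software would otherwise match.

Working alone, he should let each frog swim in a plain container of clean water and photograph its back from above, away from direct light. About a fifth of true matches will then miss first place, but more than nine in ten will be among the first ten. The decisive change is therefore at the screen. He should use the swimming pictures and inspect at least ten candidates before calling any frog new.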